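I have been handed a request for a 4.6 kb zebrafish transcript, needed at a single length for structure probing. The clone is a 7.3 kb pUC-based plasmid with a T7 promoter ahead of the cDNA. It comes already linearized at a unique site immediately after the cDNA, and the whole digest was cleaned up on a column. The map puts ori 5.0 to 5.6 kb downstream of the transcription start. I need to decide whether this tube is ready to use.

A hasty verdict of "long RNA, pUC backbone, must reclone" would throw away a suitable template. The concern behind it applies when T7 polymerase actually transcribes a pUC origin, as happens when someone uses backbone to lengthen an RNA. Roughly half the polymerases can then stop there, with no terminator shown on the map.

Here the cut is at 4.6 kb, and the origin would not begin until 5.0 kb. The polymerase runs off the end first. After linearization the origin is still on the same molecule, but it lies upstream of the promoter and is not transcribed. I have no reason to add insert or remove the backbone, so I will do an ordinary run-off reaction.

1. I will run some of the digest beside uncut plasmid to confirm complete linearization. Remaining circles would let the polymerase continue beyond the cDNA.
2. I will check the sequence for a single T7 promoter pointing into the insert, and confirm that the enzyme leaves a blunt end or a 5′ overhang.
3. I will set up a small reaction with RNase-free reagents under the supplier's standard conditions.
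4. I will treat it with DNase, clean up the RNA and run it on a denaturing gel with a ladder that spans 4.6 kb.
5. If there is one band of the right size, I will scale up, measure the concentration and freeze aliquots. I will also keep a gel image of the final batch for the person doing the probing.

If the pilot smears, I will look first at RNase contamination and template quality. A distinct shorter band would send me to the cDNA itself, to look for an internal stop or an unexpected cut. The origin could not account for it. Provided the digest is complete, this tube can go into the pilot as it is.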